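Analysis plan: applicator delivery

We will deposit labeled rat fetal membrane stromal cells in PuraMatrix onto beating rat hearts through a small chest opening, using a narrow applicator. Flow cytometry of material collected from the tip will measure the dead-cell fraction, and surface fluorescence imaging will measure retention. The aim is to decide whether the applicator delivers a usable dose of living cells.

All runs will use unneutralized peptide in sucrose, brought to 0.8–1.0% with cells in Hanks' balanced salt solution just before loading. This acidic mixture supports an hour's survival and stays on the heart. Neutralizing with NaOH would increase death within ten minutes, which we might wrongly blame on the applicator. Sonicated, centrifuged neutral gel would spare the cells but be almost entirely lost within the hour, mimicking poor placement. We will accept the applicator if dead-cell fractions match saline controls at ten and sixty minutes and labeled cells remain on the heart at one hour.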